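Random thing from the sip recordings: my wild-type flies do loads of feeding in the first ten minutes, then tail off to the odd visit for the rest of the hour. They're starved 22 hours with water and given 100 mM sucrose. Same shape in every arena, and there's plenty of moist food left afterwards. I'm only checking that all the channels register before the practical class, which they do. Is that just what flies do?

Yes, that's just what hungry flies do. After 22 hours without food, they take most of their meal within minutes of finding the sucrose. As the crop fills and blood sugar rises, they become less responsive to sweetness and drop back to occasional top-ups. The same shape in every arena, with moist food left over, fits ordinary satiation. Your channels all register, so you're ready for the class.

On the day, start recording before or immediately after loading each arena, since slow loading can cost students much of that early burst. Keep today's traces as an example and as backup data.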